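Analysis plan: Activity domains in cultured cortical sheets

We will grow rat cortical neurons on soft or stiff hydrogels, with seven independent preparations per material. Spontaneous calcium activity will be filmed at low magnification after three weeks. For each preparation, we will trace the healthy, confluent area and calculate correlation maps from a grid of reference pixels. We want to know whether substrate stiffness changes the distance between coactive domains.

Spacing will be estimated as each preparation's mean best-fitting Morlet wavelength after broad spatial filtering. A direct comparison of materials could mislead, because a culture that bursts as a whole still yields a wavelength, apparently set by its traced boundary.

The primary check will therefore be a boundary-only null. Each tracing will be filled with a constant correlation and analyzed with identical settings. If processing includes mean subtraction, we will substitute a smooth, nonperiodic decay with matched noise. Within each material, a paired test across preparations will compare observed and null wavelengths. We will report both and the confidence interval of their difference.

We will also look for repeating patches and a dip and rebound in correlation with distance, and confirm that clearly modular maps retain their spacing when cropped to our tracings.

A stiffness effect will be interpreted as spacing only if both groups show repeating patches and differ from their nulls. For any failing group, we will state that spacing could not be established in spontaneous activity, without claiming that domains are absent.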